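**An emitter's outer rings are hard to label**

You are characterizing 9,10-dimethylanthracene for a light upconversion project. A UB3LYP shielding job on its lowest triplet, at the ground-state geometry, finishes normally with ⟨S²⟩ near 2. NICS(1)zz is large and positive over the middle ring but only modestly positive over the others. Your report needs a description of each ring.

The weak signal may come from the functional. Despite clean spin values, UB3LYP tends to add around 10–30 ppm in small acene triplets compared with full π-space CASSCF. Rerun the triplet using CASSCF-GIAO with all fourteen π electrons and fourteen π orbitals active. If resources prevent this, change only the method to UHF-GIAO, which typically misses in the opposite direction. Keep labels that survive the switch. If a modest value turns modestly negative, report both as indicating a probably nonaromatic ring. The bias is less established for substituted acenes, so check each derivative.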